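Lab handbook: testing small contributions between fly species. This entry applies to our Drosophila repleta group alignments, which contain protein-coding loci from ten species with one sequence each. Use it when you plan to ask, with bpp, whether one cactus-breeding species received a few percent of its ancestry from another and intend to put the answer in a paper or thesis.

A three-species fit is not enough for this purpose. In single-sequence Drosophila coding data, a decisive result for a weak event can appear or vanish with the choice of species and of other modelled events. The reason has not been found.

1. **Split the loci randomly in half.** The second half is held back so that a verdict can be confirmed on fresh data.
2. **Keep the priors constant.** Otherwise a changed verdict could simply reflect changed priors.
3. **On the first half, fit three, about five and all ten species.** This is the most important step. Alternative triplets and summary tests can unanimously support an event that the whole clade rejects. Reserve several days per full run when using over a thousand loci.
4. **Fit the larger sets with and without other major events.** Always retain the lineages involved, so that a change of model is not mixed up with a change of species.
5. **Score every Bayes factor on one scale.** Above 100 supports the event, 0.01 or below rejects it, and intermediate values are inconclusive. Fixed thresholds keep the runs comparable.
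6. **Record conflicting or persistently inconclusive verdicts as unresolved.** Do not choose a favourite run. Our protocol, which has not been tested against others, detects disagreement without identifying its source or the correct answer.
7. **Confirm a consistent verdict on the second half, then report it.** Describe it as stable across the analyses tried, because a bias shared by all of them would go unnoticed.
8. **Follow up unresolved events with existing data first.** Try ancestral branches and an unsampled donor while keeping the recipient's closest relatives, since this needs no sequencing. Then consider several phased individuals per species, especially the recipient. Neither follow-up has been shown to solve the problem.

Write that introgression occurred only when support survives both kinds of change, including the ten-species run.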